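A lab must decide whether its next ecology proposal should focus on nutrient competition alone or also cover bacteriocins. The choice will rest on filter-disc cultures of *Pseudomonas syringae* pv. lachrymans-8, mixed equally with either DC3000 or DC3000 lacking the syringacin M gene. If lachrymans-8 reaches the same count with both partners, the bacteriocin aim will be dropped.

A hasty tie would discard a real interaction, since undried discs hide this pair's bacteriocin effect.

**1. What reveals it?**

Drying and regrowing both strains together does. After 16 hours of growth, hold discs off the agar at 32.5% humidity for four hours, then replate until hour 48.

**2. What counts as evidence?**

Look for fewer target cells with the producer than with the identically dried mutant, given similar recovery of those partners. Drying alone kills bacteria too.

**3. What should settle the proposal?**

Use that comparison, and keep the aim if it shows suppression.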